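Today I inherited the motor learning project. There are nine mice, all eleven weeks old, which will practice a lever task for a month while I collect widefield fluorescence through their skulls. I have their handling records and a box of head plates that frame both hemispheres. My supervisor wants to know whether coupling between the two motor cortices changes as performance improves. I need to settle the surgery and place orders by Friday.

My default would be to coat the bone with cyanoacrylate or clear Metabond, but both set on their own schedule. Trapped air and late drying blemishes become permanent, and a blemish over one motor cortex ruins the very pairing I need.

I will order NOA61 instead, since nothing hardens until I switch on the UV lamp. After fixing the plate, I'll give its glue ten minutes so the liquids cannot mix. Then I'll put a small bead in the middle of the dry skull, settle a 10 mm coverslip onto it, and fill inward from the gaps. My real effort belongs at the dissecting scope, getting the last bubble out. After that I can cover the eyes, cure just until solid to limit heat, and fit a cap.

I won't buy clearing reagents. Urea plus detergent would probably turn hazy midway through training, and I can't expect extra vessel visibility from EDTA.

Reports from elsewhere are mixed, and practiced surgeons get months from Metabond. I'll photograph my first windows immediately and every week to see whether this choice holds up.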